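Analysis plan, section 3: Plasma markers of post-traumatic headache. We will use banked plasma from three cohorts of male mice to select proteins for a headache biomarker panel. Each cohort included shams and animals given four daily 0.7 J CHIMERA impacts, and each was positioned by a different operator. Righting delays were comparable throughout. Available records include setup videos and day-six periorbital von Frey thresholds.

Before labeling any cohort a headache model, we will classify contact sites from the videos, blind to outcomes. Bregma hits can cause allodynia where hits roughly 5 mm forward cause little, despite comparable righting, so pooling all injured mice could select markers of concussion alone. We will fit threshold = cohort sham mean + site effect and report the between-site difference with its confidence interval. Discovery will use groups with demonstrated allodynia, and any anterior groups will serve as injured comparators. Because evidence on placement is limited, we will not assume those comparators are free of spontaneous pain.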